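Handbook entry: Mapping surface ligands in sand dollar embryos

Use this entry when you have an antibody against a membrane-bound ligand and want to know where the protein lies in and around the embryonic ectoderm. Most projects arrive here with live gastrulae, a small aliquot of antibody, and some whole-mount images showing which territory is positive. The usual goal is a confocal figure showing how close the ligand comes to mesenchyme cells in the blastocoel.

An embryo can stain in exactly the right tissue after losing the structures that held most of its ligand. In sea urchins, Ephrin lies mainly on cytonemes, basal actin threads up to 15 µm long. Cold methanol and formaldehyde in seawater or ordinary buffer lose them, whereas PEM fixative keeps them. This knowledge is qualitative and covers one ligand in one species, so sand dollars need their own check.

1. Make fresh PEM fixative containing 4% formaldehyde, 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂ at pH 6.8. This choice matters most, probably because the buffer removes calcium and steadies the cytoskeleton during crosslinking.
2. Take spare embryos through steps 3 to 5 using phalloidin. Compare PEM, with and without 0.2% Triton X-100, against seawater formaldehyde, because the amounts and temperature are only customary values. Adopt whichever keeps long basal threads and an intact blastocoel. A well-shaped embryo is insufficient evidence.
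3. Concentrate live embryos and draw off the seawater, since its roughly 10 mM calcium uses up EGTA.
4. Add at least 20 volumes of fixative to dilute what remains. Let the embryos settle at room temperature for 20 minutes, a duration that works in urchins.
5. Wash gently in PBS to protect the threads, then block and stain for ligand and actin. Verify any co-stain, because success in methanol may not carry over.
6. Take confocal sections of the ectoderm in profile, finding its base by DIC. Include at least 15 µm of blastocoel so that tips are captured.
7. Confirm that positive threads contain actin, as cytonemes should. For urchin Ephrin, ventral cytonemes provide a negative control, so look for an equivalent territory. Live membrane GFP or Lifeact-GFP imaging can show that threads predate fixation.
8. Compare brightness only among identically fixed samples, since preservation changes the signal. Report location alone, because staining cannot show that signaling requires cytonemes.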